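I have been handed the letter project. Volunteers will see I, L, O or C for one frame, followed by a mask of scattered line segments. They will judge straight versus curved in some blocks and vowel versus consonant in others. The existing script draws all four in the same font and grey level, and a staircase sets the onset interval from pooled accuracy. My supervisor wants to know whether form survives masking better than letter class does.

I should equalise present/absent detection letter by letter before comparing the judgements. Line segments could easily bury I and L while leaving O and C visible. An apparently empty trial would then mean "straight", yet say nothing about vowels. The pooled staircase would count those lucky guesses as form perception.

My pilot will have 50% blanks, a spatially jittered mask, and all letters mixed across intervals running from chance to ceiling. Each volunteer gets a d′ per letter and interval, z(hits) − z(false alarms), using the common blanks and bootstrapped confidence limits. Intermediate intervals matter most, because the extremes conceal inequality.

Where letters differ, I will alter stroke width or change the mask, then measure again. If straight and curved letters are seen with probabilities a and b, always guessing "straight" gains (b − a)/4. That must be small beside my expected effect.

Each letter keeps its final settings in both tasks. Matching has not been properly tested as a cure, so I will also retain a detection block and examine each letter's errors.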